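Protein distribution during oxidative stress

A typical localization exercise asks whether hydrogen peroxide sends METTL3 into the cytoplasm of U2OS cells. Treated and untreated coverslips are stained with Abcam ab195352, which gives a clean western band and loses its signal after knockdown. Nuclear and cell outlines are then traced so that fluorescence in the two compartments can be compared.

The choice of primary antibody decides whether this exercise can work. Despite its clean validation, ab195352 leaves cytoplasmic METTL3 mostly unstained, inflating nuclear-to-cytoplasmic ratios and concealing movement. Its ability to detect both pools on blots does not carry over to microscopy.

Use Proteintech 15073-1-AP instead, with depleted cells to define background. Because the supporting evidence comes from one laboratory, first verify that it reveals a cytoplasmic gain confirmed by fractionation and, where possible, by staining tagged METTL3. Only then compare compartments. Never read a dark cytoplasm with ab195352 as an empty one.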